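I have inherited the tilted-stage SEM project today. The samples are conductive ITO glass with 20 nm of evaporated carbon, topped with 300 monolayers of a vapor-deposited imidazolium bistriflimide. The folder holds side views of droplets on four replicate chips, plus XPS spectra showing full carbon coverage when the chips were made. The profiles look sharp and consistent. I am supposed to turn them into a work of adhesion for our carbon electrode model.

Ordinarily I would fit the profiles and use W = γ(1 + cos θ), with γ the surface tension, but that assumes the carbon stayed put. This liquid can push it aside, and I should expect openings by roughly 200 monolayers. The spectra predate the liquid, and four chips could agree because all four are damaged.

So I need top views first, at 20,000–100,000×, between the droplets. Can I see ITO grains, pulled-back carbon or very small droplets among the big ones? I will compare with undosed carbon and ITO, then check doubtful spots by AFM for steps of about 20 nm. Finding no indium by XPS now would prove little, as liquid can screen it.

Next I will request 25, 50, 100, 150 and 200 monolayers, each with separate bare ITO. The evidence for dose limits is mostly qualitative, so my own images must set ours. I will calculate W only at a dose the coating survives, away from its edges.

If the existing chips have opened, their angles get labeled as apparent values on an altered surface. They would probably understate how well carbon wets, though I cannot say by how much.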